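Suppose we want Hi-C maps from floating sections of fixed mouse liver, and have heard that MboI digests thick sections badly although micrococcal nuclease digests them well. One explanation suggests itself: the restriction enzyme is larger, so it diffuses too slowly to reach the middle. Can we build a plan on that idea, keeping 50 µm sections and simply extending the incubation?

Start with how a contact becomes data. SDS opens the fixed chromatin, the restriction enzyme cuts it, the ends are filled in with biotin, and neighboring ends are ligated. Uncut sites provide no ends, so later steps cannot make up for poor digestion. That digestion is poor above about 10 µm in this material is known.

Now assume that diffusion is the limiting step. Diffusion time scales with distance squared, so reaching the center of a 50 µm section would take (50/10)² = 25 times as long as for a 10 µm section.

That assumption is unproven. Micrococcal nuclease differs from MboI in cutting specificity and in how digestion is scored, as well as in size, so its success neither isolates diffusion nor validates a thickness. Thick tissue could instead be incompletely opened by SDS, or have too little enzyme for its chromatin. Extra time need not fix either problem.

The procedure should therefore follow from the observed limit, which holds whatever the cause.

1. Fix small blocks for 4 h at 17°C in 1% paraformaldehyde, and quench with glycine.
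2. Cut 8–10 µm vibratome sections in ice-cold PBS.
3. Lyse in buffer with 0.2% Tween-20 for 20 min on ice.
4. Incubate in 1.2% SDS at 65°C for the whole hour, then in 1% Triton X-100 at 37°C for 15 min.
5. Digest with MboI overnight at 37°C, and judge this digest by running de-crosslinked DNA against an undigested control.
6. Fill in with biotin at 37°C for 2 h, then ligate at 25°C for 8 h, which should yield a sharp high-molecular-weight band.
7. Do any staining and microdissection last.

Slow diffusion is plausible, but it is too uncertain to support your plan. Drop the extended 50 µm incubation and cut at 8–10 µm.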